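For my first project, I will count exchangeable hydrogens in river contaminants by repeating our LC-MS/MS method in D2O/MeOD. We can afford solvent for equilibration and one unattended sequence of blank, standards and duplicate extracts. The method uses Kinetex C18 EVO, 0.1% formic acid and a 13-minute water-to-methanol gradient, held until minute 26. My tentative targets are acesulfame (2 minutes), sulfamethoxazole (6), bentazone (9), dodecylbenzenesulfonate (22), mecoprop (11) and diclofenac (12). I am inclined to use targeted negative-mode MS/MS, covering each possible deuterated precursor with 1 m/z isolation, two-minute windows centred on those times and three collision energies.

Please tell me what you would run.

The two-minute window for dodecylbenzenesulfonate worries me most. It elutes nine minutes after the gradient ends, which suggests that more than hydrophobicity is holding it. EVO can behave as a weakly positive surface in acidic eluent, retaining sulfonates, so your formic acid also governs that attraction and supplies the competing anion. Deuterated solvents change the ionization of both acid and surface. I cannot confidently predict the size or direction of the shift, but during a constant-composition hold, a 10% change would move this peak out of its window, and a larger delay could push it past minute 26. An unattended sequence would repeat that miss in every injection.

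The compounds at 6 to 12 minutes are less exposed because the rising methanol compresses their shifts, and acesulfame elutes too early for a modest proportional change to matter much. Ordinary formic acid contributes only about 26 mM exchangeable hydrogen against tens of molar deuterium, so buying deuterated acid is unnecessary. D2O will raise the back pressure somewhat, which you will see during equilibration. Natural carbon and chlorine isotopes can mimic deuterated precursors, but narrow isolation and your standards should let you distinguish them.

Negative ionization removes one exchangeable hydrogen or deuterium. Acesulfame, bentazone, mecoprop and dodecylbenzenesulfonate should therefore show no mass shift, while diclofenac should gain one unit and sulfamethoxazole two. Add one to each shift to obtain the neutral acid's count. An unshifted peak is thus a real result, but an empty window tells you nothing.

I would run your targeted method with the dodecylbenzenesulfonate precursors monitored continuously from minute 13 to the end, and extend the methanol hold to about minute 35, or as near as your solvent allows. No other target needs scan time there, so the remaining windows, isolation width and three collision energies can stay as planned.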